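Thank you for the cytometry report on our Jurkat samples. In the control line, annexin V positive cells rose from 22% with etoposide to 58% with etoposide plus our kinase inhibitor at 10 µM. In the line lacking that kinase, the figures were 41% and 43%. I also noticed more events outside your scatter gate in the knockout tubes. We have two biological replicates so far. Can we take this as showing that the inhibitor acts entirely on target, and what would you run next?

Not yet. The result fits an on-target contribution, since the inhibitor adds 36 percentage points in the control and only 2 in the knockout. However, inhibited control cells reach 58% while the knockout reaches only 41% with etoposide, and simple loss of kinase activity should give similar values.

I would check the gate first. Dying Jurkats shrink and fragment, so excluding them could understate knockout death and hide an inhibitor effect. Reanalyze the existing files with only the smallest debris excluded, and compare the excluded fraction in each tube. If both knockout values rise to about the control combination value, the on-target case strengthens. If they separate, the inhibitor probably has another target. If the gap between lines persists, the knockout may have adapted or be an unusual clone, or the inhibited protein may act differently from an absent one.

Next, run both lines with vehicle, inhibitor alone, etoposide alone and the combination, in at least three biological replicates with matched DMSO. Try 0.1, 0.3, 1, 3 and 10 µM inhibitor, since many lose selectivity at 10 µM. Include a lower etoposide dose giving about 20% death in the knockout, and a higher one to show that the readout can exceed 43%. Add a viability dye, counting beads to reveal lost cells, and an earlier time point before fragmentation. In parallel, blot for a phosphorylated substrate, since sensitization should track its loss, and confirm that the knockout lacks the protein.

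The strongest follow-up is to restore wild-type kinase in the knockout, alongside an inhibitor-resistant version if one exists. Wild type should restore the inhibitor response, while the resistant version should protect despite the drug. A structurally unrelated inhibitor and a second knockout clone are quicker alternatives. If these agree, you can say that sensitization depends on this kinase at the doses tested.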